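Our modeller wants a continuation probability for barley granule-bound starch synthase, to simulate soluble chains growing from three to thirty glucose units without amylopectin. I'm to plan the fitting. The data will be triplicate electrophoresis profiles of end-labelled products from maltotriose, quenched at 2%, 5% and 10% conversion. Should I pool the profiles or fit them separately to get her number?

Either way, I'd be measuring at one end of a series and applying the answer throughout. A fit says nothing about substrates that never appeared in the tube, and if behaviour changes further along, even perfect residuals won't warn me.

At these conversions, almost all our products will have four or five units. The enzyme looks distributive there, so I'd hand over a probability near zero. But it changes abruptly further on, for reasons unknown. Seven-unit chains pile up, and from eight it is almost three times as active and seems modestly processive. Her simulation would lack the early long chains. Switching to a seven-unit acceptor alone wouldn't rescue it, because faster reuse of the product would be fitted as continuation.

She needs values by length, and I need more data. I'll request relative rates on all available acceptors at equal, subsaturating molarity, a maltotriose course followed up to donor depletion, and a parallel course on eight units or more. I'll compare both with a distributive simulation using those rates, at equal glucose incorporation, varying the rates assumed beyond our longest acceptor. The long-chain estimate will come from extrapolating that acceptor's multiple-addition fraction to zero conversion, and I'll mark it as inferred from product profiles.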